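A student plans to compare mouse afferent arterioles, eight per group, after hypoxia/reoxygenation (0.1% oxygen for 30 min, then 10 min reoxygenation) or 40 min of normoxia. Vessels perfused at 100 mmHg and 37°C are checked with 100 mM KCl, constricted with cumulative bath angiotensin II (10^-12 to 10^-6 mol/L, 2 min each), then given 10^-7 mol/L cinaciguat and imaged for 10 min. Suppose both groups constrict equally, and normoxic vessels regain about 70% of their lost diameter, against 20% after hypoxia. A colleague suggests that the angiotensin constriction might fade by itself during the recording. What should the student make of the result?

Your colleague's concern comes from the method's main assumption. Preconstricting and then adding a dilator was developed largely on artery rings with agonists that hold a steady plateau, and in those vessels angiotensin II often fades badly. Pressurised afferent arterioles, however, generally sustain their constriction while angiotensin remains in the bath. Your cumulative series also takes 14 minutes, so rapid desensitisation should already be showing as widening at the top doses.

Fade shared by both groups would inflate both recoveries, and could account for no more than about the 20% seen after hypoxia. To create the gap, normoxic vessels would have to lose an extra half of their constriction spontaneously within 10 minutes. Hypoxia could alter how long tone lasts, but a difference that large is unlikely in vessels that constricted equally.

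I would therefore read the result as hypoxia/reoxygenation substantially impairing dilation to cinaciguat, by about 50 percentage points. Keep angiotensin present throughout, and add vehicle time controls in both groups if you want to state exactly how much recovery is due to the drug, particularly the residual 20%. The experiment does not locate the defect, which could lie in soluble guanylyl cyclase, cGMP breakdown or downstream relaxation.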